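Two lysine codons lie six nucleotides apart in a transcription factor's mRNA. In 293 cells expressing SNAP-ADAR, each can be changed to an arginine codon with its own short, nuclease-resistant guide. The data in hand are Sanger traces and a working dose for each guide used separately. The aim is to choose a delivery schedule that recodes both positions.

Put both guides in one transfection mix, each at its validated dose. The reason follows from how a G peak arises.

A guide binds, its enzyme deaminates the adenosine, and the resulting inosine stays for the transcript's lifetime. The peak-height ratio G/(A+G) therefore records past visits.

Blocking depends instead on present occupancy. If a free transcript receives visits at rate k, each lasting an average time τ, it is occupied for a fraction θ = kτ/(1+kτ) of the time. An overlapping guide finds it available for roughly 1−θ.

Staggering or building a dual-site guide presumes that θ is large. Yet nuclease resistance describes a guide's survival and does not establish τ. With brief visits, θ stays small while edits accumulate, so each guide should keep roughly its own yield.

Brief binding is inferred from limited evidence, so check this prediction. Compare the pair with each guide plus a distant, enzyme-recruiting partner at equal total dose, sequestering guides with complementary DNA before reverse transcription. Stagger or redesign only if the loss is specific to the overlapping pair.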